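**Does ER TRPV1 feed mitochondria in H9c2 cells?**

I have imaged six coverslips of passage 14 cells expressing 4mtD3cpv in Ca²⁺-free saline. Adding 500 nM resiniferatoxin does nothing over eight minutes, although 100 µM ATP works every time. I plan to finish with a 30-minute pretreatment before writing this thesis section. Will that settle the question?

Switch to mito-R-GECO1 and image while adding resiniferatoxin, working up to 10 µM. Your dose may be too low, and even an effective one produces a trickle that 4mtD3cpv can overlook. ATP releases Ca²⁺ much faster, so it cannot establish the sensitivity you need.

Drop the pretreatment, because the initial increase can turn into a decrease within those 30 minutes. Instead, plot fractional change from baseline over several minutes alongside vehicle. This advice has had little independent testing, so confirm that the ER loses Ca²⁺ and exclude matrix alkalinization.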